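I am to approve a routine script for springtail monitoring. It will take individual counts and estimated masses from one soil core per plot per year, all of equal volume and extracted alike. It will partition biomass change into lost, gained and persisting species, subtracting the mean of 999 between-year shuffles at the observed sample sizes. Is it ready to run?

The simulated background is tied to the observed sizes, and size is part of my outcome. Whatever I force a background to copy, I lose when I subtract it. With equal cores, fewer springtails is the finding itself, yet the shuffles would copy that shortage. I could sign off a general collapse as noise.

So it isn't ready. I'll have it split each core's individuals randomly into nonempty halves, A taking a Poisson number with mean half the count. A against B and B against A will give the zero-year point, free of decline. Between years I'll compare those same halves, A with A and B with B, and regress each component on lag, controls included. Springtails cluster, so halves may understate noise, and I'll request some duplicate cores to check.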